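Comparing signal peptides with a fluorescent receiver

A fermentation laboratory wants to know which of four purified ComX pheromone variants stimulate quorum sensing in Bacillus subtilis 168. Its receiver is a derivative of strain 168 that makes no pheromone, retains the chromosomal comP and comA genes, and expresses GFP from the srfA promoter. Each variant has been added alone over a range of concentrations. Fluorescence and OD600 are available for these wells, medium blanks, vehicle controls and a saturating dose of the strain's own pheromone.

The sensor kinase ComP and its regulator ComA belong to the very strain in which they are being measured, and that strain is the subject of the question. This determines how much interpretation the readings need.

B. subtilis is also used to house borrowed sensors, notably staphylococcal AgrC with its regulator AgrA. In those receivers, a peptide that inhibits in the source species may activate when supplied alone. Expect S. aureus AIP-III, natively an inhibitor of AgrC-I, to give some 70% of the cognate response. Induced AgrA can also be so active without peptide that saturation barely doubles the signal. Because neither the direction nor the size of an effect necessarily transfers, such work calls for competition against the cognate peptide and confirmation in the native species.

Here no sensor has been borrowed, and the ordinary analysis applies.

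1. Subtract the medium blanks from both measurements, and divide fluorescence by OD600 to obtain F. Use the same time point throughout.
2. Check that treated cultures grew comparably and that the positive control is well separated from vehicle.
3. Express each response as (F_variant − F_vehicle)/(F_cognate − F_vehicle), where F_cognate is the value with the strain's own pheromone at saturation.
4. Plot the response against log concentration, and fit a sigmoidal curve for each active variant.
5. Report the half-maximal concentration and the maximum, with their variation among independent cultures. If a curve does not level off, give the response at the highest dose instead.

A variant that reproducibly raises F in a dose-dependent way can be recorded as an activator in this strain. One that leaves F unchanged does not activate at those concentrations. Whether it blocks the receptor is a separate question, and the laboratory can identify its stimulatory peptides from the data already collected.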